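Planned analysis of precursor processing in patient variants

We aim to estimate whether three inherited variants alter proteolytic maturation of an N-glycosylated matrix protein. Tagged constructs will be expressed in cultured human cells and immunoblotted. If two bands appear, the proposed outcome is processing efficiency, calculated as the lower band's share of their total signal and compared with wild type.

Band assignment will precede scoring. In such cells, an N-glycoprotein doublet can resist phosphatase and PNGase F individually yet merge with both, so negative single digests cannot establish cleavage.

We will blot untreated, phosphatase-only, PNGase F-only and doubly digested aliquots together, matching buffers and denaturation, including protease inhibitors and deglycosylating first. Pairs surviving every digest will proceed to cleavage and O-glycan tests. Merging only with both enzymes will prompt a repeat with orthovanadate, which should preserve a phosphate-dependent doublet. Given that result, we will report the ratio as probable phosphorylation differences instead of processing efficiency.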